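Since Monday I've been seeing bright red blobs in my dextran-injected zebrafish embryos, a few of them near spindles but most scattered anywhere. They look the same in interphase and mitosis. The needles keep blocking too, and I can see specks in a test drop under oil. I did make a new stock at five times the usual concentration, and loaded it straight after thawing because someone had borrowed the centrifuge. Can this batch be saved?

Very likely, yes. Specks and blocked needles point to undissolved or aggregated dextran in the concentrated, unspun stock, and the blobs near spindles are probably there by chance.

- Dilute to your usual concentration, warm to about 37°C for 10 minutes and vortex, sonicating briefly if needed.
- Spin at top speed for 10 to 15 minutes and take only the upper supernatant. If the centrifuge is still missing, use a low-binding 0.2 µm syringe filter.
- Check a drop under oil, then inject a few embryos with a fresh needle. The signal should be smooth, though perhaps dimmer.

If specks persist, make a fresh stock at the usual strength. Leave the embryos injected since Monday out of any intensity measurements, and spin each aliquot after thawing.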